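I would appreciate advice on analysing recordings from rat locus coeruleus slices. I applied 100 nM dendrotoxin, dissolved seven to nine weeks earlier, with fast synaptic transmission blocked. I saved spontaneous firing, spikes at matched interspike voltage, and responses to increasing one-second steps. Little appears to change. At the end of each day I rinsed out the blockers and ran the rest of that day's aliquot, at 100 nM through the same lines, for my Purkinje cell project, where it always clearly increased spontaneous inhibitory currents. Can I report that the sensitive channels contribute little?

Go ahead with the ordinary paired analysis, and let the confidence intervals decide how strong your claim can be. A null result with dendrotoxin is suspect when the stock is more than about four weeks old and untested, since frozen aliquots may lose potency. Your Purkinje recordings show that each aliquot was active and reached the bath on the day you used it. That outweighs an age guideline based on limited evidence, so you need neither replacement toxin nor an age exclusion.

1. Write down the smallest changes you would consider meaningful. For orientation, responsive cerebellar nuclear neurons lower their threshold by roughly 1.5 to 4 mV and fire about 15 to 20 percent faster.
2. Calculate each cell's spontaneous rate before and during toxin, using the periods without injected current. Your synaptic blockers already guard against changes in fast synaptic input.
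3. Take threshold from the sweeps at matched interspike voltage, where depolarization cannot disguise a fall by inactivating sodium channels. Average 50 or more peak-aligned spikes in each condition and apply the same 10 V/s criterion throughout.
4. From the current steps, extract the highest rate sustained over the closing 200 ms. Treat it as a separate outcome, because it need not follow spontaneous rate.
5. Display every cell's pair of values, including spike width and unadjusted interspike voltage. Check that a mean near zero does not conceal shifts in both directions.
6. For each outcome, subtract baseline from toxin within each cell. With n independent cells, the 95 percent interval is the mean difference ± t × SD/√n, using the SD of the differences and n − 1 degrees of freedom. Account for grouping if several cells came from one rat.

If the intervals exclude your meaningful changes, report that dendrotoxin-sensitive channels contribute little to somatic firing under these conditions. Include the stock ages and Purkinje responses. If the intervals are too wide, the answer remains open, and recording more cells under your present routine will help.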